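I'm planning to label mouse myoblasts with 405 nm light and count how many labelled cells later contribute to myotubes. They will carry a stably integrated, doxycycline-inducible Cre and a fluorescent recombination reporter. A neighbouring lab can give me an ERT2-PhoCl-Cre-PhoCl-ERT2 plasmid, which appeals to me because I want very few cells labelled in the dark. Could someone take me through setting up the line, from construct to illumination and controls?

I would start from a different construct. In stable, inducible HEK293T cells, the layout you were offered can photoconvert and stay quiet in the dark while giving no detectable recombination. Even 4-hydroxytamoxifen, which sends it into the nucleus, does not rescue it. Nobody knows why. A one-sided cage performs better in those cells and also works in intestinal organoids and mouse intestine and skin. For myoblasts, set it up and test it as follows.

1. Clone Cre-PhoCl-ERT2-ERT2. Keep Cre full length with its N-terminus free, and connect the ERT2 domains with a flexible seven-residue glycine-serine linker. One cleavage then releases both anchors. The second ERT2 reduces dark recombination, though some remains.
2. Sort for low expressers before introducing the reporter. In strongly expressing HEK293T cells, light gives no more than about double the dark level.
3. Titrate doxycycline, beginning with 2 and 10 nM. Less protein means less leak, but also fewer cells labelled by light.
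4. Induce for about 24 hours and change the medium. Give three 30-second pulses at 405 nm and 0.5 mW/mm², four hours apart. This schedule works, although it is not known to be the best.
5. Look for red PhoCl straight after a pulse, since it fades within minutes. If the protein is expressed but does not turn red, fix the wavelength or dose.
6. Five to six days after induction, score the reporter in untreated, light-only, doxycycline-only and doubly treated wells. Include constitutive Cre, and if that fails, repair the reporter or delivery first.

If your neighbours already have myoblasts carrying their construct, run steps 4 to 6 on those, because flanked designs do work in some settings. Keep that line if light yields enough labelled cells above doxycycline alone. Otherwise, use the one-sided cage at the lowest expression that labels enough cells to count.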